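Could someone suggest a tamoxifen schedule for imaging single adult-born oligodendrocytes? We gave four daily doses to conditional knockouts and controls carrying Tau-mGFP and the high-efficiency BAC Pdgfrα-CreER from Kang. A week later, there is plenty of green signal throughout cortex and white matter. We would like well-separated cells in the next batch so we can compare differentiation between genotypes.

Green everywhere with that particular driver and reporter suggests nonspecific labeling, however clean Kang is with Rosa26-YFP. Neither dropping to one injection nor waiting until day 30 is likely to help. Change to Rivers Pdgfrα-CreERT2, expecting GFP in some progenitors as well as their descendants. The problem is sparsely documented, so first check for resolvable cells at days 7 and 30 against vehicle and Cre-negative animals. Rivers recombines only about half of progenitors, which can conceal an effect. Verify your result with EdU/CC1 counts in Kang knockouts bred without Tau-mGFP.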